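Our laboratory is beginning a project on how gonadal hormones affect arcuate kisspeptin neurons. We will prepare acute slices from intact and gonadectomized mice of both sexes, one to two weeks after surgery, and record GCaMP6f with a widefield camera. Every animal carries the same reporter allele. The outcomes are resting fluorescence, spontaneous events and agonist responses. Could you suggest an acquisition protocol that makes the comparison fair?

The usual approach is to optimize on controls and lock the settings, but that can cut off the responses you want to compare. Gonadectomized tissue may be several times brighter between events, although indicator protein appears similar and events are no more frequent. Stimulation can then saturate the camera. Optimizing only on the bright tissue risks losing intact signals in noise.

Before collecting data, try your strongest agonist on both groups. For resting fluorescence, photograph every slice at one shared, nonsaturating setting and compare background-subtracted, event-free values, nesting cells within slices and animals.

If event recordings need different settings, vary illumination alone until baseline histograms agree. Begin with the 90th intensity percentile under roughly 30% of camera range, then check peaks and bleaching. Write down the measured power, since matching conceals the brightness difference.

Report events as (F − F0)/F0, with F0 the resting signal and thresholds scaled to each cell's noise. A larger F0 makes an equal rise look smaller. The brightening has limited supporting evidence, so use your shared-setting images to establish its size.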